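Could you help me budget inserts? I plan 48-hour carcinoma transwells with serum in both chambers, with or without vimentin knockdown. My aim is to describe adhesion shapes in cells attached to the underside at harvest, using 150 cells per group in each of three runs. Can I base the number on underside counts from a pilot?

Your plan keeps the membrane and leaves the rest behind, which misleads whenever the remainder is taken to represent everything. Under these conditions cells can cross and fall into the well, and knockdown can increase that. Someone measuring total crossing would need to count them.

You, however, are describing attached cells. However many fall, the underside count gives exactly the population available to you, so use it. Count the cells suitable for imaging on each pilot membrane, divide 150 by the mean in the poorer-yielding group, and round up. Add a spare insert per group in each run, and report the shapes as those of cells retained at 48 hours.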